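Some V2-directed Fabs bind only single protomers in negative-stain EM of some soluble HIV-1 or SIV Env trimers, leaving the intact trimers bare. The same Fabs form readily visible, intact complexes with a stabilized HIV-1 CH505 trimer lacking the N156 glycan. It is tempting to read Fab-bound protomers as proof that the antibody destroys trimers, but stopping there can cost you an obtainable structure. Your Fab could be breaking up one Env and still bind another intact.

At low resolution, the bound trimers match the occluded-open state, in which protomers rotate outward while the V1–V3 loops stay in their closed position. Neighboring protomers likely block the Fab's approach in a closed trimer. That N156 loss helps by loosening the apex is unproven, and the CH505 background or its stabilization could equally explain the success.

This pattern holds for at least two macaque antibody lineages that neutralize open, tier 1 viruses potently and several primary strains weakly. In at least one strain, losing the N156 glycan raises their potency up to about 100-fold. Use that profile to judge other antibodies. Don't assume the pattern extends to canonical apex broadly neutralizing antibodies, most of which need N156. At least one trimer with V1V2 from a strain naturally lacking N156 still gives only protomer complexes.

By default, use CH505.N156Q SOSIP stabilized with a chimeric gp41, E64K and A316W, which supports low-resolution maps. One workable recipe is to incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix for 5 minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain.

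This trimer can be purified by PGT145 affinity and size exclusion, but that may not transfer: BG505 N156D SOSIP barely binds PGT145 and forms more non-native particles. Whether strain, substitution or stabilization explains the difference is unknown. Check your mutant's PGT145 binding before purifying. If it is weak and the Env binds 2G12, consider 2G12 affinity plus size exclusion. Confirm intact trimers by EM before adding Fab, and compare protomer counts in equally incubated samples with and without Fab before blaming or clearing the antibody.

If you need your own strain, rescue by N156Q alone is unproven. Try it in your stabilized soluble trimer, with N160 retained, and judge by negative-stain EM with Fab. A binding signal cannot settle this, because free protomers also bind, and even the trimer used as bait to isolate an antibody can give only protomer complexes. If class averages show Fab on intact trimers, proceed with your mutant. If they do not, switch to stabilized CH505.N156Q.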